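Can merely holding a sample change it? Salmon mucus collected on gauze reads low for antibody, while medical wipes spare the antibody but lose another immune protein. Each material probably binds its own selection of molecules, so using one consistently guarantees nothing.

In narrow PTFE tubing, the imaging dye indocyanine green can give a shifted spectrum and a hollow-looking cross-section, probably by gathering on the wall. In both cases, handling equipment seems to draw molecules out of solution.

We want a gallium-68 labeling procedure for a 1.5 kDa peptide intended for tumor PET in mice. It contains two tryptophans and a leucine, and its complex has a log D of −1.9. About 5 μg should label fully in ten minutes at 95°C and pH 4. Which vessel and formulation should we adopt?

With so small an amount, even slight stickiness over a whole wall can claim a large share. The vessel stands where the gauze or tubing did, and the peptide where the protein or dye did, so a complete reaction might deliver little tracer.

A technetium peptide with hydrophobic residues can lose over 80% to ordinary glass at this scale, despite a strongly negative log D. For gallium this is only a suspicion, to be settled as follows.

1. Begin with silanized glass and modest carrier, testing 5, 15 and 30 μg beside an untreated vial under the intended conditions.
2. Measure each emptied vial and withdrawn solution. Divide decay-corrected withdrawn activity by starting activity.
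3. Compare molar activities by biodistribution before removing unlabeled peptide, since an intermediate value can give the greatest tumor uptake.
4. Adopt a mass that combines good uptake with repeatable recovery, and confirm it in a full batch.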